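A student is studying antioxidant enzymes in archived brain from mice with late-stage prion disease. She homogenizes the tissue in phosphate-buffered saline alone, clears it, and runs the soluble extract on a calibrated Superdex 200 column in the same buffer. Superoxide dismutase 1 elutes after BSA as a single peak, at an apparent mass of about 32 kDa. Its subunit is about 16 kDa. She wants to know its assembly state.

**1. How does a peak like this arise?**

Smaller proteins enter more of the resin's pores and therefore leave later. Detergent-treated prions in detergent-free running buffer can be late for another reason: they seem to bind the matrix until the sample's micelles carry them off near BSA. Micelles can dominate the scattering signal as well, so those particles need independent sizing, for example by sedimentation.

**2. Could that explain her peak, and what should she report?**

It could not, because she extracted a soluble enzyme in saline alone and injected no detergent micelles. She should use her calibration as usual, divide 32 by 16, and report an apparent mass consistent with a dimer.

**3. What would change if she sized detergent-extracted prions from the same tissue?**

She should expect mostly large protease-resistant multimers, from hundreds of kilodaltons to megadaltons, wherever they eluted. Small oligomers can predominate earlier in infection or following in vitro amplification. Because laboratories disagree, she would check by sedimenting both load and peak alongside size standards.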